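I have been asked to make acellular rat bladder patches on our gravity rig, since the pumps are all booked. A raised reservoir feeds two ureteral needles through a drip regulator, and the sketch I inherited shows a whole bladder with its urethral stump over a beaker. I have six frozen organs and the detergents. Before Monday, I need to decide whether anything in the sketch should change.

The only exit here is the urethra, so the bladder will fill even without a pump. I might hope that helps detergent penetrate, but filling tends to leave two to three times more DNA in a thinner wall stripped of much of its collagen and glycosaminoglycan. Patches don't need a closed organ. I'll snip off each apex, set the drip to 3 ml/min and enlarge the outlet if liquid collects. I'm extrapolating from pumped flow, so I'll check my first scaffold's DNA, matrix content and thickness against untreated bladder.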